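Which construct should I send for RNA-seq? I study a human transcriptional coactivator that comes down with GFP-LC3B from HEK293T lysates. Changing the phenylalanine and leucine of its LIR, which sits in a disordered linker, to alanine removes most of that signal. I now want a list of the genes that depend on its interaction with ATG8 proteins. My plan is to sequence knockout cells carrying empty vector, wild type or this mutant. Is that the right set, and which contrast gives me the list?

**Best answer:** The contrast is wild type against a mutant that cannot bind ATG8s, and you don't yet know that you have one. A double-alanine mutant can lose LC3B while keeping most other paralogs and working normally, perhaps because residues beside the core still make contact. Your gene list could then be nearly empty even if ATG8 binding matters greatly. Do the following, giving priority to the first two steps.

1. Make a second mutant lacking the core and its C-terminal flank. Counting the phenylalanine as 0, start with −1 through +8. Refine this using conservation and a model of the bound peptide, sparing folded domains and localization signals.

2. Test wild type and both mutants against all six paralogs. Co-express each FLAG-tagged version with GFP alone and with GFP fusions of LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2.

3. Extract nuclei well, since binding may occur only there in fed cells. Capture GFP, then blot inputs and eluates for FLAG, GFP and endogenous p62, which shows that each bait works.

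4. Test wild type with LC3B F52A/L53A. Weaker binding to this docking-site mutant supports a LIR-type interaction.

5. Divide recovered FLAG by input FLAG and by recovered bait, and express that relative to wild type. Require a strong, reproducible drop for every paralog that wild type binds, with normal abundance, localization and turnover. Otherwise, revisit the boundaries or seek another site.

6. Take both mutants into reporter assays and your rescue sequencing, and look for genes whose expression tracks binding.

7. Confirm that the deletion still reaches its target DNA, and deplete several paralogs individually. Losing a relevant one should affect wild type more than the deletion.

Support for the deletion rests on one protein, mostly overexpressed, so let your own panel decide. If the alanine mutant passes throughout, use it for your main contrast.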